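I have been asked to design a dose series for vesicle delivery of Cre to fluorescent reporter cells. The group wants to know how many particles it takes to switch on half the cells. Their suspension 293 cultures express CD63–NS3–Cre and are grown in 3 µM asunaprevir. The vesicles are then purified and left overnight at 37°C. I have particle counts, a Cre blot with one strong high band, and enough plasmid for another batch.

That high band needs attention before I plan any doses. It is probably Cre still joined to CD63, so my curve would describe vesicles holding almost no soluble enzyme. Extending the warm step won't help, since even three days adds no appreciable cleavage after isolation.

I'll remake the batch without asunaprevir. The uninhibited protease seems slow enough for some fusion to enter vesicles before it is cut. I'll harvest at 48 hours, purify at 4°C and freeze at −80°C. A small drug-treated culture will mark the fusion, and unanchored Cre will show passive loading.

From the new blot I need free/(free + fusion), and also free Cre per particle, because early cutting could leave the vesicles nearly empty. The free band should survive proteinase K unless I add detergent. Support for this approach is limited to representative blots, so I have no pass mark to borrow.

Then I can titrate particles. Endosomal escape is a separate obstacle, so I'll dose with and without roughly 50 µM chloroquine, after checking that the reporter cells tolerate it.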